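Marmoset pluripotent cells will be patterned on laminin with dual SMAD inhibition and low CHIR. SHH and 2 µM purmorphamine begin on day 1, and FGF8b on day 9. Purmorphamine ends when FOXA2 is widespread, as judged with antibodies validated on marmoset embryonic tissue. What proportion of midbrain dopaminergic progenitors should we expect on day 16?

Antibody cross-reactivity would be most readers' worry, but the tissue validation covers that. More troubling is that one attribute vouches for a state requiring several, which lets incomplete cells into the tally. Milk agar does this to microbiologists, since colonies that clear it may still lack a second enzyme needed to live on protein. Treat FOXA2, like clearing, as giving an upper limit. The true proportion could be much lower.

Human cells can gain substantially in EN1 from further purmorphamine after FOXA2 is widespread, with FOXA2, LMX1A and OTX2 percentages unchanged. That effect is unexplained and needs testing in marmoset cells.

1. Split at least three differentiations between withdrawal and continuous 2 µM purmorphamine, keeping everything else equal.
2. On day 16, count EN1/LMX1A double-positive cells among all nuclei.
3. Adopt the consistently better schedule, confirming retained FOXA2 and OTX2 and low levels of the hindbrain markers GBX2 and KROX20.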